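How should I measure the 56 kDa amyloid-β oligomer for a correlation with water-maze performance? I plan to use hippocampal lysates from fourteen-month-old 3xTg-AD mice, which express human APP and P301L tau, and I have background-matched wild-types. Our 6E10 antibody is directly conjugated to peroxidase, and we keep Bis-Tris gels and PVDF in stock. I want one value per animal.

Best answer: Most people would warn you about mouse IgG heavy chain near 50 kDa, but your conjugate needs no anti-mouse secondary, so that route is closed.

Look instead at how much rests on one position in a crowded mixture. Unrelated things that migrate together get added together, and a control exposes this only if it retains the unwanted one. In DNA mismatch repair assays, two nearby nicks can break unrepaired DNA into the fragments that signify repair. Controls lacking the nicking machinery look clean because they lose the artifact too.

Your wild-types have that weakness, since they lack human tau as well as human APP. Any tau-dependent signal would inflate your oligomer values, and you might credit amyloid with a memory deficit that follows tau.

Brain expressing mutant human tau without human APP can give a 6E10 band at about 55 kDa. Cross-reaction with tau is a possible explanation, and the evidence comes from just one line. Before scoring animals, run a tau-only lysate, such as P301L-expressing rTg4510, matched for age, region and extraction. Include wild-type, APP-only and synthetic amyloid-β lanes. Probe a duplicate for human tau, because a blank control counts only if it holds at least as much tau as your samples. If the band appears there, don't subtract it, as tau levels differ between lines. Keep it out of the correlation until it is identified.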